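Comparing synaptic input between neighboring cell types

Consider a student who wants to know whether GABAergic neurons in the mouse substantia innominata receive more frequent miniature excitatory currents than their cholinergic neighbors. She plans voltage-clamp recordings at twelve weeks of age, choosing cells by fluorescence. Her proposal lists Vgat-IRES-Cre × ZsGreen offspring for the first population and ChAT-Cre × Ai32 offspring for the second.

Cre recombination is permanent, so fluorescence in a reporter cross reflects a cell's whole history. A Cre-dependent virus reports only activity after injection. In the substantia innominata, a Vgat-IRES-Cre cross can mark most cholinergic neurons, probably through short-lived developmental expression, while adult virus marks very few. Although this knowledge rests on ZsGreen labeling in just two parts of the basal forebrain, it applies directly to her proposal, where cholinergic recordings could end up in both averages.

She should inject eight-week-old Vgat-IRES-Cre mice with 30 nl of Cre-dependent fluorophore AAV (serotype 10, about 1 × 10^12 genomes/ml) and wait four weeks. Her cholinergic arm needs no redesign, because ChAT-Cre crosses are usually about as specific as virus. Occasional mice with plainly ectopic expression are excluded.

Experience differs among laboratories, so she should also stain 40 µm sections from her own twelve-week-old animals with goat anti-ChAT (AB144, 1:2,000, overnight). The expected result is staining in very few virus-labeled Vgat cells and in roughly 90% or more of ChAT-Cre-labeled cells. On that result, she records from the injected Vgat mice and the Ai32 cross.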